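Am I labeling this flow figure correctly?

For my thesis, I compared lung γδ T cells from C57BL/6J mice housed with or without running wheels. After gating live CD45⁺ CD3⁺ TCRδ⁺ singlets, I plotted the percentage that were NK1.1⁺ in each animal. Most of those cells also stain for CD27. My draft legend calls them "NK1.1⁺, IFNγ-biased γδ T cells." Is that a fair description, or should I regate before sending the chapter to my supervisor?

Best answer: Yes, it is fair, and you can keep your gates. That label goes wrong in FVB/n mice, whose NK1.1 sits preferentially on CD27⁻, IL-17-biased cells such as lung Vγ6⁺ cells. With those animals, you would use CD27 and ignore NK1.1. You used C57BL/6J, so the usual reading holds, as your CD27 overlap also suggests.

Report NK1.1⁺ cells as a percentage of γδ T cells per mouse, and name the strain in the legend. Keep the word "biased," because claiming actual IFNγ production would take a cytokine assay.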